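Embryologists tend to assume that pathogen-free eggs contain no viral protein until they inject a virus. However, inherited sequences in chickens can produce Gag, the protein stained to trace infection, so uninfected cells look infected.

Wheat mappers similarly trust deletion lines to lack a chromosome segment. Line 1AL6 keeps some markers from that segment, possibly relocated, which puts them in the wrong place on maps. Both stocks hold more than their users suppose.

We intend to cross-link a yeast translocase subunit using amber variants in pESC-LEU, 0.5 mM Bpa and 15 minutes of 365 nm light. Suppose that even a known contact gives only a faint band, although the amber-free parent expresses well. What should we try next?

Every variant shares a stock whose incidental contents are unchecked, and such contents can masquerade as experimental outcomes.

- **Trusted stock:** eggs, wheat line, pESC-LEU.
- **Overlooked DNA:** viral genes, retained segment, a tRNA gene.
- **Mistake:** false infection, false position, falsely weak contact.

Unlike the first two, the yeast passenger obstructs the assay, so it needs disabling. This leucine tRNA gene starts 463 nucleotides upstream of the LEU2 start codon and is reported to greatly impair Bpa incorporation, by an unproven mechanism.

Delete its HpaI–SfoI segment, provided that neither enzyme cuts elsewhere, and sequence the junction. Compare the known contact on both backbones. If the gene is responsible, repair should strengthen the band. Build further variants on the repaired vector, and inspect other LEU2 vectors before switching to them.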